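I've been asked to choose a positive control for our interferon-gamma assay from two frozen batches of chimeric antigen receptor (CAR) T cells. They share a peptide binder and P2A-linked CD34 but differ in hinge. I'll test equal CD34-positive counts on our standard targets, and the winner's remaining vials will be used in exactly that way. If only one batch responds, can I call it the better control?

I'm dosing by an indicator that sits short of the function I want, and those can promise more than the cells deliver. CD34 may be abundant in a construct whose CAR hardly accumulates. Anyone ranking hinges this way would need an anti-CD3ζ blot first, or risk rejecting a good design over failed expression.

Could that spoil my decision? It does harm when the marker is taken as proof of receptor, and the hinge gets the blame. My silent batch might indeed lack CAR. But I'm choosing between existing vials, and measuring the very response they're wanted for. A batch without receptor is as useless to me as one with a bad hinge.

So I'll match on CD34 as planned, include the usual no-target wells, and pick the batch with a strong, reproducible, target-dependent response. I can record it as the better control without running a blot.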